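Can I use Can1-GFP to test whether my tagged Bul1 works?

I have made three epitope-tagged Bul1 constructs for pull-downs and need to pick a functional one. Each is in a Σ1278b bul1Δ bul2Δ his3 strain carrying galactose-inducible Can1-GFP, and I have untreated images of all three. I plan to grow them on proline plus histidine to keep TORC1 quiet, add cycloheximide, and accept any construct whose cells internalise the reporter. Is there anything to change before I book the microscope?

Run the test on ammonium, and restore HIS3 so that you can drop the histidine. On proline, cycloheximide can internalise Can1 without Bul1, Bul2 or Art1, so a dead construct could pass. On ammonium, the response needs Bul1/2, and the drug still lifts TORC1 activity above its starting level.

1. Prepare minimal medium buffered to pH 6.1, with nitrogen supplied only as 10 mM ammonium sulfate. Add no arginine, lysine or histidine. Arginine transport makes Can1 a target for Art1, and the weaker substrates may do the same.
2. Include empty vector and untagged Bul1 alongside your constructs. Use wild-type, art1Δ, triple-mutant and Rsp5-deficient cells to establish that the assay behaves properly.
3. Induce with galactose, and add 3% glucose an hour before treatment so that the reporter finishes travelling to the surface.
4. Split each culture, and treat one half with 50 µg/mL cycloheximide for three hours.
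5. Fit two concentric ellipses to each cell, one enclosing the plasma membrane and one excluding it. Divide the mean signal between them by the mean signal within the smaller one. Rescue means that treatment lowers this ratio with your construct and with untagged Bul1, but hardly at all with empty vector.
6. Immunoblot at 30 minutes. A working construct should restore faint ubiquitin conjugates above Can1-GFP. Check TORC1 stimulation by an Npr1 mobility shift that rapamycin prevents, and use 5 mM arginine to show that the reporter can still leave by the Art1 route.

The proline bypass is unexplained and thinly documented, but you can check it by running your empty-vector strain on both media. Also, cycloheximide may inhibit recycling on ammonium, so describe a passing construct as supporting cycloheximide-induced endocytosis without attributing all the vacuolar signal to TORC1.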